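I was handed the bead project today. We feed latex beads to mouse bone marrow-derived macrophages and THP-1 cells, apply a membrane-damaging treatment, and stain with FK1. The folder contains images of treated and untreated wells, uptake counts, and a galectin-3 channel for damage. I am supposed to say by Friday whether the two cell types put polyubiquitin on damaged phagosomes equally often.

First I must establish that I can see a positive in each cell type while it is intact. I'll compare damaged with undamaged phagosomes at matched, unsaturated settings. FK1 labels cytosol too, and neither equal uptake nor galectin-3 tells me whether that drowns out rings. I'll calculate (rim mean − adjacent cytosol mean) / cytosol standard deviation, and ask whether a macrophage ring would show against THP-1 cytosol.

I shouldn't assume trouble. Wild-type Legionella vacuoles, checked against dotA, usually score around 55–80% in intact marrow macrophages and U937. Labs disagree over masking in U937, it's unconfirmed in fly Kc167, and it's untested for beads. My images must decide.

If the controls separate, I'll count intact cells. If glare hides the positives, I'll gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide, then spin the postnuclear supernatants onto coated coverslips, fix, and stain. I'll score at least 100 membrane-marker-positive phagosomes per replicate, setting the threshold from undamaged ones. The low-background cells should keep their original score, and negatives should stay negative.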